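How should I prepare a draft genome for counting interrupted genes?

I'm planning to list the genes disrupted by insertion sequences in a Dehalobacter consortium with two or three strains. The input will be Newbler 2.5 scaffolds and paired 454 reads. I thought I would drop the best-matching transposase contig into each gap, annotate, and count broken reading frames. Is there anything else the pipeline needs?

It needs careful joins, because those decide your count. Neighbouring contigs often overlap already, and a transposase contig's tip often belongs to just one insertion site. Dropping it in whole duplicates bases and can plant a fragment of an unrelated gene. Allowing only flawless end matches would miss real insertions instead.

Query all contigs with the kilobase next to each gap edge, and keep local BLASTN overlaps with identity over 95% and E below 1e-10. Look up each nonmatching tip on its own. When it turns out to flank another copy, and reads anchored at your site don't carry it, discard it and use the site's unique sequence. If either condition fails, hold both versions until long-insert pairs or PCR decide. Build the consensus with overlapping bases included once.

Next, confirm pairs across both junctions and compare the fill with the estimated gap size. An overlong fill can mean that one strain lacks the element. Even at perfect joins, look for clipped reads connecting the flanks directly. Score a gene as interrupted where only the insertion is supported, and as varying between strains where both forms are.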